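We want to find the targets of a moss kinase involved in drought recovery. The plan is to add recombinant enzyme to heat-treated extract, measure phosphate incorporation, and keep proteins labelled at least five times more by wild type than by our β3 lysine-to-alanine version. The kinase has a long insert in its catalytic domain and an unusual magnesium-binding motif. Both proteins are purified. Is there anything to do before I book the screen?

Measure your control's activity first. With a core this unusual, the lysine mutant could remain half active, leaving true targets only about twofold enriched and below your cutoff. How often this happens is unknown, so test it directly.

Also mutate the catalytic aspartate, any activation-loop regulatory tyrosine and atypical loop residues, each separately. Assay all versions together on a generic substrate, with replicates, equal enzyme amounts and linear conditions, beside a mock purification. Calculate 100 × (mutant − mock) / (wild type − mock), and screen against a soluble, intact mutant scoring near zero.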